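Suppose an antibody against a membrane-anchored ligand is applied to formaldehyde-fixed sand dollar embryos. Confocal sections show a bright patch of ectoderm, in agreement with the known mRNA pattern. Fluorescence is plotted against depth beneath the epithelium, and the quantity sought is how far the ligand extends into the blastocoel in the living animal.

An anchored ligand goes wherever its membrane goes, so its living distribution at depth x is B(x) + C(x), the contributions of cell bodies and projections. Staining reports only what survives:

I(x) ∝ B(x) + sC(x), where s is the fraction of projections preserved.

As s approaches zero, B still marks the correct tissue, but no rescaling can recover C. Agreement with mRNA therefore cannot validate reach. We must raise s during fixation.

For sea urchin Ephrin, C dominates and comes from actin-containing cytonemes up to 15 µm long. Routine formaldehyde and methanol lose them, whereas PEM fixative retains them, probably by chelating calcium and stabilizing the cytoskeleton.

Hence, start with fresh 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) for 20 minutes at room temperature. Seawater contributes roughly 10 mM calcium, so drain it and add at least 20 volumes, keeping EGTA in excess. Wash gently, stain, and measure through at least 15 µm of blastocoel.

The evidence is qualitative and from one urchin species. For sand dollars, check s by comparing phalloidin-stained projections after each fixative with those in live embryos expressing membrane GFP.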